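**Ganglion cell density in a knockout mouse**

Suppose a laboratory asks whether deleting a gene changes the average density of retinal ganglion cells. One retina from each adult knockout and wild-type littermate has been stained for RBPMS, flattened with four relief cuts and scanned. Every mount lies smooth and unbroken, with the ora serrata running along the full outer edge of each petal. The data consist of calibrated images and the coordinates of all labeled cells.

The appropriate measure is the number of cells divided by the area of the whole mount.

That ratio can mislead when dissection removes different amounts of peripheral retina. The periphery is poor in ganglion cells, so a trimmed specimen has a higher density and a lower total than it had in the eye. Such specimens must be compared within a region, aligned on the optic disc, that all of them retain. Here, however, every petal ends at the ora serrata, the natural boundary of the retina. Each outline already encloses the same anatomy, and cropping would only discard useful tissue.

Proceed as follows.

1. Code the images so that the analyst does not know the genotypes, and confirm that they share one spatial scale.
2. Check the detected cells against manual counts in a few central and peripheral fields from each group. Crowded cells are the most likely to be merged.
3. Trace each retina along the ora serrata and the sides of the relief cuts. Exclude the empty wedges and the optic disc, and express the area in square millimeters.
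4. Count the cells within the tracing and divide by its area. This gives one density per mouse.
5. Plot the individual values and estimate the difference between genotypes with a confidence interval. Welch's t-test suits independent, roughly normal values. If litters differ appreciably, use a linear model that includes litter.
6. Report total count and retinal area beside density.

The last step helps with interpretation. A lower density may mean that there are fewer cells, or that a normal number is spread across a larger retina. Because these specimens are complete, their totals can be compared directly to distinguish the two explanations.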